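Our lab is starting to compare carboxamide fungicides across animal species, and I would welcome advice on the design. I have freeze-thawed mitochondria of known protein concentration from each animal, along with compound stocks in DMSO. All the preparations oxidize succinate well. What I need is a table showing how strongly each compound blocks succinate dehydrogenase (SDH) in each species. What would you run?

I would run succinate:cytochrome c reductase and let the membranes supply all the quinone. Carboxamides bind where quinone does, so dye assays supplemented with decylubiquinone understate their potency, by a margin that may vary with species.

First bring every sample to about the same uninhibited SDH activity. IC50 moves with activity, and matching protein is insufficient.

Use phosphate buffer containing 0.3 mM cyanide and 3 µM rotenone, without antimycin. Give the mitochondria 10 mM succinate, then a wide inhibitor series at fixed DMSO. After preincubation, introduce 40 µM oxidized cytochrome c and measure the slope at 550 nm. Remove the malonate-insensitive background, divide by the vehicle rate and fit a sigmoid against log concentration.

Because this readout also requires complex III, give your table a second column for titrations on 20 mM glycerol-3-phosphate, again without added quinone. That substrate avoids SDH, so a much larger IC50 points to SDH, whereas similar values mean both complexes may be involved. Fill it in for every pairing. Binding constants would require a defined quinone titration.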